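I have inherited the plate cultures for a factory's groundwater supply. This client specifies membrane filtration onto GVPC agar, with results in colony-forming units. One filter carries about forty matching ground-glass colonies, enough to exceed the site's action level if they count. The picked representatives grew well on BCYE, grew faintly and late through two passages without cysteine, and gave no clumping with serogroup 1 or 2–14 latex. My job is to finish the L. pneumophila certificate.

A quick "not detected" could clear a supply that actually needs attention. Certain environmental L. pneumophila manage sparse growth without cysteine, passage after passage, and escape both latex reagents as well. Those traits belong to the organism, so it could mislead me on a filter just as it could in a Legiolert tray.

I will hold the count as presumptive L. pneumophila and submit several representative colonies for mip qPCR and MALDI-MS. Either can confirm the species, but with an action level at stake I want them to agree. MALDI-MS needs duplicate spots and at least one score above 2.00. If it returns no identification, the question stays open, and if one colony fails, I will test others before dismissing the plate.

Should the client's prescribed method require cysteine dependence, my certificate will give that result beside the species identification. This behavior is known from limited groundwater tray work, possibly involving just one strain, so I cannot say how often it occurs on filters. Identifying these colonies is how I check.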